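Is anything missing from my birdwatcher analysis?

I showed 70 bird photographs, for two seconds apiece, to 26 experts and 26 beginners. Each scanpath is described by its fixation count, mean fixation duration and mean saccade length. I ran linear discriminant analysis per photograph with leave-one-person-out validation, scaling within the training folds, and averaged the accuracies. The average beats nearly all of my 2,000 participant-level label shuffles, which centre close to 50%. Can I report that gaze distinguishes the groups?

Best answer: When hidden Markov models are fitted to recordings this brief, the random initialization can decide whether classification is significant. Shuffling labels leaves those fits untouched, which is why people using them must refit under many seeds and report them all.

Your three features, though, are calculated directly from the recordings, and neither your classifier nor your folds involve a random start. There is no fitting seed to vary. Your shuffled baseline also sits where it should. Go ahead and report the accuracy, that baseline and the p-value from your existing run.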